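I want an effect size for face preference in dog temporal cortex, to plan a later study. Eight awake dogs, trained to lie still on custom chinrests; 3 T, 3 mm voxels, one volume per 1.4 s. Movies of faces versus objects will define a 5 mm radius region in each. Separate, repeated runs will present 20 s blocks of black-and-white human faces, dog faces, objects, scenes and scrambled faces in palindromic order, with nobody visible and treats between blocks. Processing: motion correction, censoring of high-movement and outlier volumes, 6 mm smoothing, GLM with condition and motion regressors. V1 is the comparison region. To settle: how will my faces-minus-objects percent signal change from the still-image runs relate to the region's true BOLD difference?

BOLD follows neural activity over several seconds, so 20 s blocks allow a sustained response whose amplitude the GLM can estimate well. Because separate movie runs define the region, the noise that helped select its voxels cannot inflate the still-image contrast.

Head movement could mimic a preference if dogs consistently moved more during faces and the artefact survived processing. Here they are trained on chinrests, nobody is visible, and treats fall between blocks. Large movements are censored and smaller ones modelled. What remains is unlikely to form a sustained, same-signed difference in independently located regions across eight dogs, and V1 would help reveal any widespread artefact. Palindromic ordering also balances linear drift.

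The measured faces-minus-objects change should therefore be an approximately unbiased estimate of the true BOLD difference averaged over that sphere at the smoothed resolution. Individual dogs will scatter above and below it. Plan the later study from the mean and between-dog standard deviation, allowing for a 95% interval of about ±0.84 standard deviations around that mean.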